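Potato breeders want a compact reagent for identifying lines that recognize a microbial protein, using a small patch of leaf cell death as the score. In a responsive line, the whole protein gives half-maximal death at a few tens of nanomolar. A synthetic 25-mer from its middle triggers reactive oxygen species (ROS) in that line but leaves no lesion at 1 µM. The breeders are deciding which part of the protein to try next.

Question 1. Why should they first retest the same 25 residues fused to a carrier?

Answer. A free peptide can elicit ROS without visible death even though that segment kills as a fusion. Moving elsewhere could mean abandoning the correct epitope. This behavior is documented for only one elicitor family, so they should compare both formats side by side.

Question 2. How should they run the test?

Answer. They should express the segment, a version with four native residues added at each end, and truncations in E. coli behind His-tagged maltose-binding protein (MBP). After nickel purification, they infiltrate the uncleaved fusions at 1 µM, with identically purified MBP and the full-length fusion on each leaf. They score on days two to five in three independent experiments, reserving peptides for ROS.

Question 3. When can they reject or adopt a segment?

Answer. They can reject it at that dose when its fusion, intact by mass, repeatedly matches MBP while a longer fusion kills. A lethal fusion should be used with its carrier attached, because the segment may not work alone.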